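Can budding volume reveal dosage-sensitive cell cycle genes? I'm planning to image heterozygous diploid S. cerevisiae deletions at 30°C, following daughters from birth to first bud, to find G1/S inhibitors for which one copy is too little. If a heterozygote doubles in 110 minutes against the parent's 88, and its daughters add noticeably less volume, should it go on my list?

Not on that evidence. Wild-type daughters, diploids included, average nearly the same G1 length for a given birth size across media with doubling times of 86–124 minutes. Slower cells thus add less volume, which imitates inhibitor loss.

Bin your daughters by birth volume, subtract the parent's median birth-to-bud time from the heterozygote's in each shared bin, and average the differences. Do likewise for volume added. A drop in volume alone is what slower growth predicts. List the gene as a candidate when G1 is shorter and gain is lower as well.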